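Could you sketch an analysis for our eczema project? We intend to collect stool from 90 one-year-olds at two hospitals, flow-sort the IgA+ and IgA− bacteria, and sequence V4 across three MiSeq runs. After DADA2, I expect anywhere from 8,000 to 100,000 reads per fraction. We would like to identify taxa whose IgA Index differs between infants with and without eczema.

Start by saving each infant's raw log2(IgA+ reads / IgA− reads) as rel_depth. Overall index profiles vary with this imbalance even after equal rarefaction, although depth itself may not be responsible. Plot it by eczema status and run. If the groups hardly overlap, their comparison must be described as confounded.

Next, rarefy to 5,000 reads, add 0.0000001 to the relative abundances in each fraction (pos and neg), and take −(log pos − log neg) / (log pos + log neg). Discard taxa undetected in at least 75% of any run's samples. Test rel_depth and run by PERMANOVA, using Euclidean distances between profiles.

Your per-taxon model is index ~ eczema + rel_depth + run + hospital + age + sex, with false discovery rate control. Bootstrap the hits and look for a consistent direction across runs.

Including rel_depth is your best bet, but it has no demonstrated accuracy benefit and might absorb true coating differences. Fit the model again without it, and publish the two results side by side.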